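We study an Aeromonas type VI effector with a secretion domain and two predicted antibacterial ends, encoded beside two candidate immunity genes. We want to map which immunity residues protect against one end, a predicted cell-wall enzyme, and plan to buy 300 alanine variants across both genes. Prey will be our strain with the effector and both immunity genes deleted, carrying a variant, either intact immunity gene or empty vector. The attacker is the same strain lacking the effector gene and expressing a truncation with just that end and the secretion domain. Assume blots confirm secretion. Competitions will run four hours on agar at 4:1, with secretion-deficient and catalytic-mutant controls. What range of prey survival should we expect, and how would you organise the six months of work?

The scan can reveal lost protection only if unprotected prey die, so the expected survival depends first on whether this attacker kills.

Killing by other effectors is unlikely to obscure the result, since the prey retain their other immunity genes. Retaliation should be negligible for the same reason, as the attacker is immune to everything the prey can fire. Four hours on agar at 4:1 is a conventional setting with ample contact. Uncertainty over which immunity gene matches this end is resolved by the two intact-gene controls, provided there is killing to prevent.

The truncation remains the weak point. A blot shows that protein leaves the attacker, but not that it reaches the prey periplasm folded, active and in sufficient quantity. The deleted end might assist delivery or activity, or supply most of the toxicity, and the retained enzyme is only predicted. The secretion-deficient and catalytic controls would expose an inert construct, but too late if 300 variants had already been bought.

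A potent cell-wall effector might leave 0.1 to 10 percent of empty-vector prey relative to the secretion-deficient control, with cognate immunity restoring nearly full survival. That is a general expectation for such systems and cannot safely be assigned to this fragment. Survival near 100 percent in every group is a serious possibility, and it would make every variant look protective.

Would full survival mean that the fragment is inert? Only if the prey is susceptible, and deleting two immunity genes does not establish that. This is the producing strain, which keeps its own wall chemistry, repair systems and envelope stress responses. Any of these might let it tolerate an active, delivered enzyme. Resistant prey and an inert fragment would look identical in every planned control, so separating them takes a different prey. How likely resistance is cannot be judged from these facts, but the budget should allow for no killing of kin.

The order should wait while the first two months test both kin and laboratory E. coli, each carrying empty vector or either intact immunity gene. Because E. coli lacks immunity to the other antibacterial effectors, delete those from the attacker and confirm that it still secretes. Include the full-length effector with its other end catalytically inactivated, to reveal any defect caused by truncation.

Require reproducible, catalysis-dependent killing of at least tenfold that one gene reverses. Then buy variants of that gene alone, screen them in the susceptible prey during months three and four, and confirm hits in the last two. If neither prey dies, leave the library unbought and try another species before calling this end inactive.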